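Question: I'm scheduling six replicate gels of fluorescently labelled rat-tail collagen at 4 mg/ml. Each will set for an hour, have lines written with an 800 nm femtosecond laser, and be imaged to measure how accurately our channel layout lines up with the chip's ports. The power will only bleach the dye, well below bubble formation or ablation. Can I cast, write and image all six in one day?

Best answer: Patterning a material so soon after it gels raises the question of whether it can retain the pattern. Trouble comes when the pattern is a hollow, opened by gas, whose walls must later stand unaided. Cavitated channels in new collagen close as their bubbles collapse, probably because the network is immature, so for that work the gel is aged first, and about 24 hours is known to be enough.

Your exposure creates neither a bubble nor a hollow. A bleached line is still filled with collagen and merely fluoresces less, so there is no lumen to lose.

A single day is fine. Stagger the six castings to suit your time on the microscope, write each gel after its hour of setting, and measure the offset between lines and ports as planned.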